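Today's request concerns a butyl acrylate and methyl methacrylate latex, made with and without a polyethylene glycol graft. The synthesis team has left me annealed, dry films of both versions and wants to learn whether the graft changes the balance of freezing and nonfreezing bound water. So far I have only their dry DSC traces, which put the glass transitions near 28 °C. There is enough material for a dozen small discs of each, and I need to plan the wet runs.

What I need most is time for water to get in. Dosing dry discs in their pans and cycling the temperature could hide the freezing bound peak in both versions and cost me up to half the bound water, spoiling the comparison. I will therefore take dry weights, drop the discs into vials full of deionized water and load them a week later. I cannot assume that means saturation, since the evidence is limited and grafted films may absorb for longer. Daily weighings of leftover discs will tell me whether to claim a plateau or just state the soak time.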